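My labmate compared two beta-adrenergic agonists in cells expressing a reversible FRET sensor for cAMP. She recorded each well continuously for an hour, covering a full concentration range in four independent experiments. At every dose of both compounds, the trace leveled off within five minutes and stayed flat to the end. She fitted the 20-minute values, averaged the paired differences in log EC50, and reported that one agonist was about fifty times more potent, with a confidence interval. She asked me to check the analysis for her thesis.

Her analysis is sound. The thing to consider with a ratio from one time point is whether either compound was still gaining apparent potency. That can happen when cells build up a reporter product over hours: the quicker agonist looks best early, the slower one improves later, and the gap depends on when the plate is read. In that case I would request curves at several times and a comparison of onset at equally effective doses.

Her sensor follows the current cAMP level, and every trace, including those at the lowest doses, was flat well before she took her values. Curves fitted at 10 or 60 minutes would therefore give the same EC50 values, within noise. Her recordings already demonstrate a steady state, and she needs no additional experiment.

Pairing the compounds within experiments and averaging on the log scale were also the right choices. I told her to keep the single ratio and its interval, and to describe it as relative potency for the steady cAMP response in these cells.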